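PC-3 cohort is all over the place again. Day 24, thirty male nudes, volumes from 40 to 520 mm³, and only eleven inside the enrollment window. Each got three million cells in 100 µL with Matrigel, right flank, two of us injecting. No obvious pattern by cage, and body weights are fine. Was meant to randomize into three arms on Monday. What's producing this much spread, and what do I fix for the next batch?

My best bet is inconsistent delivery. Check in this order:

1. Injectors may differ in depth or leakage, so plot volume by person. Use one injector, advance a 26G needle a centimeter subcutaneously, and pause before withdrawing.
2. Cells settle and Matrigel gels, so look for trends with injection order. Keep the 1:1 mixture and syringes on ice, remixing before each load.
3. Smaller tumors in later mice suggest declining viability. Harvest at 70 to 80% confluence, require over 90% viability, and inject within 30 minutes.

If nothing tracks, have one person remeasure, and implant 30 to 50% extra next time.

For Monday, eleven is too few for three arms. Use rolling enrollment if your protocol allows, randomizing in blocks of three as tumors enter the window and excluding oversized ones.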